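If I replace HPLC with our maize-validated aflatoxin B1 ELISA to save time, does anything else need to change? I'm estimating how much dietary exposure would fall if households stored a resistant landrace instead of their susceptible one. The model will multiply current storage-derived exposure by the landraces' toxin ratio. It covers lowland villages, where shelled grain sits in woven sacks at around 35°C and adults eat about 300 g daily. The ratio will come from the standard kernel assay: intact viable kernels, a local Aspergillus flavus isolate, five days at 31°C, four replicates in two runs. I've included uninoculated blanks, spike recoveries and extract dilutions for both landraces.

Two landraces can differ in pigments and oils that interfere with an ELISA, which would distort their ratio. Your blanks, spike recoveries and dilutions cover both, though, and the kit is validated for maize. Replacing HPLC looks reasonable.

But is the grain in the assay equivalent to the grain in the sacks? The assay challenges intact, living kernels for five days at 31°C. Household grain has been shelled, which cracks some kernels, and then sits at around 35°C, probably for months, exposed to insects and changing humidity. Heat and moisture progressively reduce viability.

That matters because resistance can come from an unbroken seed coat and from defenses mounted by living tissue. Damage bypasses the first and aging weakens the second. Aflatoxin production is also sensitive to temperature and generally declines toward the upper thirties.

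Would these effects cancel in a ratio? They would only if both landraces changed proportionally, and the resistant one may have more protection to lose. A large advantage in sound kernels could shrink in storage. That is a risk rather than a certainty, but four replicates in two runs cannot reveal it, since all share the same conditions.

Does starting from current exposure rescue the estimate? It anchors the baseline, including the 300 g daily intake, but the entire predicted reduction still rests on the ratio. Any exaggerated resistance passes straight into the claimed benefit.

Switch to the ELISA, but change where the ratio comes from. Store both landraces, shelled as households shell them, in replicate woven sacks at about 35°C and village moisture conditions, with the same exposure to your local isolate. Measure toxin in well-mixed, ground samples across the usual consumption period. If the advantage persists, use the ratio of average concentrations over that period. If it fades, model the smaller or absent benefit, whatever the five-day assay shows.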